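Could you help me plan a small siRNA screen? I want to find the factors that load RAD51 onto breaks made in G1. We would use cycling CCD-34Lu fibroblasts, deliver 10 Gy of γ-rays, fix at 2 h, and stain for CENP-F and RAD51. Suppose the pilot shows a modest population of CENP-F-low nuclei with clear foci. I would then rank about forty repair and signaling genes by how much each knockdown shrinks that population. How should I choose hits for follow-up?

A ranking made straight from that readout could present genes that merely affect division as G1 repair factors. In these cells, at your dose and time, RAD51-positive G1 nuclei arise from cells that were irradiated and then went through mitosis. A knockdown that slows proliferation could reduce their number without touching any G1 process. CENP-F cannot expose this, since it reports phase at fixation, and a brief EdU label misses parents already beyond S phase.

Find out whether you have a G1 response to screen before ordering the library.

1. Repeat the pilot with four sets of coverslips, covering vehicle and nocodazole, each with and without irradiation.
2. Give nocodazole at 50 ng/mL, starting 1 h before exposure. Keep it on until you fix at 2 h, so that no irradiated cell can divide.
3. Stain for CENP-F, RAD51 and DNA. Check that the treated cultures have no anaphases or telophases and retain their S/G2 foci. Should either check fail, try a different mitotic inhibitor or follow the cells live.
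4. If your G1 class might admit early S cells or cells that slip out of arrest, try EdU throughout and restrict scoring to EdU-negative, CENP-F-low, 2N nuclei.
5. Compare the positive fraction of G1 nuclei in blocked and unblocked cultures, each relative to its sham.

Be prepared to lose the whole phenotype. In these fibroblasts, the block can leave no detectable RAD51-positive G1 cells, and a few coverslips are a cheap way to learn that.

If the signal holds steady, carry-over is negligible in the pilot and you can screen, confirming hits under the block. If it drops partway, at most the remainder belongs to G1, so rank knockdowns on that remainder in blocked cultures. If it disappears, conclude that it was carry-over and do not run a screen for G1 loading factors on this readout.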